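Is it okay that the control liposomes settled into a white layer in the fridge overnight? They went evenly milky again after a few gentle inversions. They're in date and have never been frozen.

Yes, that's normal, and they're fine to use. Liposomes settle on standing, and going evenly milky again is just what you want. When you dose:

1. Let the vial reach room temperature, since the suspension shouldn't be injected cold.
2. Invert gently until uniform, avoiding sonication or hard vortexing.
3. Invert the syringe just before each injection, because they settle there too and mice can otherwise get uneven doses.

Keep the remainder at 4°C, away from the back wall of the fridge where it could freeze.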